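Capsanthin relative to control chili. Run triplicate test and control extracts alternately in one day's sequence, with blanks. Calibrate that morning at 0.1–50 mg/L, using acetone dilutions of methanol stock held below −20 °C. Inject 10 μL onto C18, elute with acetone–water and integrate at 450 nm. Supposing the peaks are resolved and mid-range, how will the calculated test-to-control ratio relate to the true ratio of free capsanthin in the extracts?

I start with what this calibration relies on: a pure, free pigment giving an area proportional to its concentration. Chili extract differs because much of its capsanthin is esterified and other carotenoids also absorb at 450 nm. However, the esters elute much later, the peaks are stipulated to be resolved, and my target is the free form. Different degrees of esterification would matter only if I claimed to measure total capsanthin.

Could the stock have degraded, or the instrument drifted? If the stock had lost a fifth of its pigment, both calculated concentrations would be 25% high, but that factor would cancel in the ratio. A sizeable calibration intercept would not cancel, though it should be negligible against mid-range peaks. Drift over days or weeks cannot enter a comparison made in one sequence. Within the day, I would expect a few percent at most as a rough estimate, and alternating injections shares that almost equally between test and control.

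So I expect the calculated ratio to match the true ratio of free capsanthin in the extracts, within ordinary injection and integration error of roughly a few percent, even if the absolute concentrations are somewhat off.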